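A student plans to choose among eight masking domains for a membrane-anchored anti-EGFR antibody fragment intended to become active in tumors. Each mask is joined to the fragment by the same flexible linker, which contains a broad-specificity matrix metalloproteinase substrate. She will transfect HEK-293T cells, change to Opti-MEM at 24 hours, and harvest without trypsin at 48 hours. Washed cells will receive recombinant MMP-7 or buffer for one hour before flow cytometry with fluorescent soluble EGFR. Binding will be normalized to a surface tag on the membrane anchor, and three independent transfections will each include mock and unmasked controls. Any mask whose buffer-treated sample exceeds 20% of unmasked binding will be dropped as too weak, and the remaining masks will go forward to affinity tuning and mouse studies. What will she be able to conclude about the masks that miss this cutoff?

A buffer-treated sample is not necessarily an uncleaved sample. Before the student adds buffer, the constructs have spent up to a day or more on living cells, carrying a linker designed to be cut by many metalloproteinases. HEK-293T cells have surface sheddases such as ADAM10 and ADAM17, which can cut some MMP substrates, and changing to Opti-MEM removes most of the serum protease inhibitors.

Very little activity would be needed. If a construct remains on the surface for roughly twelve hours, cleavage at just 2% per hour would open about a fifth of the molecules. That reaches her cutoff even with a perfect mask. The actual rate is unknown, but such slow cleavage is entirely plausible.

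Consider what her controls can exclude. Harvesting without trypsin avoids one source of cutting, mock cells reveal nonspecific staining, and the surface tag corrects for expression. However, that tag remains on the anchor after the mask leaves, so cleaved and intact molecules count equally. Three transfections would simply reproduce the effect. A further rise with MMP-7 shows that some masking remained, without explaining the starting signal.

Does using the same linker make the comparison fair? It helps, and if one mask gives very low binding, extensive cleavage common to all eight is unlikely. But different masks can shield or expose the linker, and a shared background still matters against a fixed threshold. Two masks that truly allow 5% and 12% binding would read about 19% and 25% if 15% of each were already cut, so a useful candidate would be lost.

The probe can also compete with an intact mask. A tether that favours the closed state a hundredfold could still allow about half occupancy if soluble EGFR is supplied at a hundred times its dissociation constant and reaches equilibrium.

She can therefore conclude only that the failing constructs bind too much EGFR under these conditions. We can be confident that this does not establish weak masking, though some masks may indeed be weak. Before dropping them, she should retest them with a matched noncleavable linker, using EGFR near its dissociation constant, and apply the cutoff to those results.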